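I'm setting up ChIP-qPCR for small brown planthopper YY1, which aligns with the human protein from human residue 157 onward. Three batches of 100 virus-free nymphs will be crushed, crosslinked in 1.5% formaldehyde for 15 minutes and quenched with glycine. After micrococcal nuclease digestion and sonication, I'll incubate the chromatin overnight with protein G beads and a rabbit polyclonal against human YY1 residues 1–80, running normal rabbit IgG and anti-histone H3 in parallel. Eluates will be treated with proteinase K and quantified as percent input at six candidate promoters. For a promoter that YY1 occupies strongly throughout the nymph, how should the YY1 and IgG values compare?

Enrichment depends on whether this antibody can bind the planthopper protein. Antibodies against human proteins often work in other species when the immunising sequence is conserved, but yours was raised against residues 1–80, and the alignment only begins at residue 157. The entire immunogen lies outside the shared region. Being polyclonal does not help, because all its YY1-specific antibodies recognise parts of that same N-terminal fragment. The conserved zinc fingers let insect YY1 bind DNA, but offer this antibody nothing to capture, and chance cross-reaction is unlikely.

Even abundant, well-crosslinked YY1 should therefore stay in the unbound fraction. Histone H3 is highly conserved and should give strong recovery, but that only confirms that the chromatin preparation and immunoprecipitation procedure work. A flat YY1 result would tell you nothing about occupancy at any of the six promoters.

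Before using the three batches, obtain an antibody raised against planthopper YY1, or one against a C-terminal sequence that you have confirmed is conserved. Check that it immunoprecipitates a protein of the expected size from nymph extract and that the band weakens after YY1 RNAi. Include an unbound genomic region in the qPCR as well.

With the present antibody, expect the YY1 percent input to be about the same as IgG, with both at background, even at a strongly occupied promoter.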